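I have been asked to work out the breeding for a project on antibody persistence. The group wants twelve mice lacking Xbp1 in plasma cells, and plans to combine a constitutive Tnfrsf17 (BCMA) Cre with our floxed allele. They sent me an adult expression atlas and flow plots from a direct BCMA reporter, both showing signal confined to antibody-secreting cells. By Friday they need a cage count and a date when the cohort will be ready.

All their evidence comes from adults, but this Cre can act whenever its locus is transcribed, and every descendant cell inherits the deletion. An adult direct reporter shows only recent expression. Tnfrsf17 is briefly transcribed in 4- to 8-cell embryos, and constitutive BCMA-Cre labels the whole animal. Since losing Xbp1 throughout the body kills embryos, a Mendelian cage count could promise mice that will never be born.

I need to settle the driver before I give a date.

1. I will plot Tnfrsf17 separately in oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and implanting and early post-implantation embryos. Blastocysts alone would mislead me, because the transcript has gone by then. Any replacement driver gets the same inspection.

2. I will tell the group to treat Xbp1 as potentially deleted everywhere under their design. Even surviving mosaic animals would not establish that an antibody defect originates in plasma cells.

3. I will schedule one lox-STOP-lox reporter litter before expansion, comparing blood and liver between Cre carriers and Cre-negative reporter littermates. Broad signal confined to carriers suggests embryonic activity. Signal without inherited Cre suggests parental germline recombination or maternal carryover.

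4. I will test for the deleted Xbp1 allele in non-lymphoid DNA from Cre-positive floxed heterozygotes. The ubiquitous labeling rests on one line and one sensitive reporter, with timing inferred from separate transcriptomes, so our allele could recombine less readily.

5. I will cost a CreERT2 alternative induced in adults, allowing for uninduced controls and its own validation. The direct reporter remains useful for identifying the cells.

On Friday I can give them a pilot budget. The cohort date has to wait for a driver that restricts deletion to the intended cells.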